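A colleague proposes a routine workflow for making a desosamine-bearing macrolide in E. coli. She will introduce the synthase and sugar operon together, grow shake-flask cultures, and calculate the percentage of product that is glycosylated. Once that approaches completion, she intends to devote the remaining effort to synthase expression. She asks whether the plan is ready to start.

Add a synthase strain carrying an empty vector in place of the sugar plasmid, and compare total molar output between the two. Keep selection identical, quantify glycoside and aglycone against their respective standards, and verify recovery and culture density.

Her percentage cannot register polyketide that was never made. For narbomycin in flask-grown K207-3, the sugar operon can reduce output by a factor of about thirty while conversion looks perfect. Disabling host pathways that share the TDP-sugar precursor then multiplies titre by more than ten. Her workflow would pass over that gain. Other macrolides and lineages may respond differently, so the control should direct her next step.

Two barely productive strains call for fixing the synthase and repeating the comparison. A wrong ring in the control also needs synthase repair. Similar, healthy totals support her plan once conversion is complete.

If the sugar strain trails badly, she should postpone the expression work, inactivate rmlC, wecD, wecE, vioA and vioB, and adopt that host if its absolute macrolide titre beats the parent's.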